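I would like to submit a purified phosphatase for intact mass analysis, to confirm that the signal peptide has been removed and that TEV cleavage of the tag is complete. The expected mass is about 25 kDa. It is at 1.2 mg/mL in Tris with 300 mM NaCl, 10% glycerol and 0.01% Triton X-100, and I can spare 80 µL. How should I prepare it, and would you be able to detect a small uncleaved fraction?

Your 80 µL is plenty, but the Triton needs to go, because it suppresses the protein signal and contaminates the LC column. Spin desalting and ultrafiltration remove salt and glycerol but are unreliable for Triton, so send a fraction from before it was added if you have one.

Otherwise, pass 40 µL through a detergent removal spin column, then desalt into 50 mM ammonium acetate, keeping the rest in reserve. Recheck the concentration and submit about 20 µL at 0.2 to 0.5 mg/mL, kept cold. If recovery is poor, use methanol/chloroform precipitation and redissolve in 30% acetonitrile with 0.1% formic acid.

Both processing steps should be easy to confirm, as each changes the mass by far more than the usual error of 1 to 2 Da. Please include the full construct sequence, expected cleavage sites, any disulfides and the original buffer composition. Remember that TEV normally leaves a glycine or serine on the downstream fragment.

An uncleaved fraction of about 5% is usually detectable, and 1% is sometimes possible, but the estimate is only semiquantitative because the forms ionise differently. Send some undigested protein as a reference if you can. For lower levels, run an anti-tag western against a dilution series of that material, and if you find any, pass the prep back over the affinity resin.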